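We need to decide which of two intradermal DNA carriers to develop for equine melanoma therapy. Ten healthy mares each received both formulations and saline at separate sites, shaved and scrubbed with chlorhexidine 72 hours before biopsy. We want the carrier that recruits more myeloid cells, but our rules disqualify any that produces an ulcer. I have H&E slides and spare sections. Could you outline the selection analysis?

A quick application of your rule could discard both carriers for ulcers that neither caused. Shaved and scrubbed horse skin can remain ulcerated and inflamed under the microscope at 72 hours while appearing healed, so anticipate lesions at saline sites too.

Start by changing the rule to disqualify a carrier only for ulceration exceeding the same mare's controls. Score coded slides layer by layer. If saline sites are ulcerated and the carriers match them, retain both but mark epidermal safety as undetermined, since preparation may have masked harm.

To rank recruitment, stain the spare sections for calprotectin. Take the mean positive myeloid count from five random fields in each dermal layer, avoiding epidermis and hair sheaths because epithelium stains too. Subtract each mare's saline mean. The reticular dermis may separate the carriers best, although supporting evidence is limited.

Before committing, retest your favourite with gentle clipping and shaving deferred until biopsy, checking this unproven preparation in a pilot. Include untouched skin, prepared but uninjected skin, and mares given only vehicle, as systemic responses may inflate saline counts.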